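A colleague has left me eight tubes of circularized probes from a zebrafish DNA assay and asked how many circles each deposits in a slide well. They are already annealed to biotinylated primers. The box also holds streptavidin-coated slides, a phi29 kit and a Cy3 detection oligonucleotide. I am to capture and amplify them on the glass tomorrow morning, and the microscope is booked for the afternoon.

I need each captured circle to show up once. On this glass, kit buffer alone would give me faint smears with multiple peaks, and I would lose some and double-count others. So I will make the reaction 15% in PEG 4000, replacing 15 µl of water with 50% stock per 50 µl. That should give roughly one bright, round dot apiece, which compaction oligos would not approach. I cannot assume the optimum transfers to our slides, so spare wells will get 0, 10, 15 and 20% to compare counts, brightness and shape.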